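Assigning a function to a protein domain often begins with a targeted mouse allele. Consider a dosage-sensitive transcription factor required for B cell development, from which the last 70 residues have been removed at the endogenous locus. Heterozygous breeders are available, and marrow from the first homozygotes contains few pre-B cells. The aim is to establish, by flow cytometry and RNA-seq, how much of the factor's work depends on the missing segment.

Two gene copies do not guarantee a normal amount of protein. Losing a regulatory segment can raise the factor two- to threefold, and the extra molecules partly make up for their weakness. Even visibly affected homozygotes may therefore understate the segment's role.

Obtain a null allele when the project begins. Mating Δ/+ with +/− yields Δ/−, +/−, Δ/+ and +/+ pups at one quarter each, while a parallel Δ/+ intercross supplies Δ/Δ. Include a complete knockout, conditional if necessary.

Next, stain cells of the same stage intracellularly for a part of the protein that remains. Convert geometric mean fluorescence to R = (mutant − null)/(wild type − null). The genotype whose R lies nearest one becomes the principal comparison with +/+. This is usually Δ/− once homozygotes reach about double the normal level. With a slight excess, one copy may undershoot, so compare Δ/− with +/− as well. With unchanged protein, homozygotes suffice.

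Phenotype both mutants, since dosage need not affect every readout. Before quoting a fraction of the knockout effect, confirm that knockout cells have not arrested earlier. These recommendations derive from one factor, so each new allele needs its own protein measurement.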